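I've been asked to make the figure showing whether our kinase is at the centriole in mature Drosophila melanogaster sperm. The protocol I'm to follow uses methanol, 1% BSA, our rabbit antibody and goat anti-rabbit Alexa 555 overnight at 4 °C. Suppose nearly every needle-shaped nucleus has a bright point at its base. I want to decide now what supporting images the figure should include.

The natural first move is to show overlap with Poc1B-GFP and perhaps repeat the stain with a donkey secondary. Both could agree and still mislead me. Most goat and donkey IgG conjugates mark the nuclear base of these sperm with no primary at all, and that mark partly coincides with Poc1B-GFP.

So the main panel needs a different reagent. I'll use an anti-rabbit made of chicken IgY or alpaca VHH, since those avoid this background.

Beside it I'll show secondary-only and no-antibody preparations, handled and imaged alike. A point present only in the former would give away secondary binding. These panels must show mature sperm, because a field of spermatocytes or early spermatids can look reassuring even with a secondary that sticks.

Blank panels won't vouch for our kinase antibody, so I'll also run matched nonimmune rabbit IgG in its place. The kinase may really be there, and this design gives me grounds to say so. I'll order the secondary today and schedule dissections for its arrival.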